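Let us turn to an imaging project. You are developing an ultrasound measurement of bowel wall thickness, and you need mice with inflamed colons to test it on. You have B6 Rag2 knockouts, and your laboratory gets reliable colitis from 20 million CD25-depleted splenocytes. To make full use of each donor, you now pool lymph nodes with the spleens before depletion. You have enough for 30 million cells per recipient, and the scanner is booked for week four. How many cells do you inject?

Most of us would inject them all. The regulatory cells have been depleted, and large doses of purified CD4 cells cause colitis, so more seems safe. With this mixture, however, more cells can leave the mice healthy.

Regulatory T cells are rebuilt in the recipient, partly from conventional T cells. Protection needs three ingredients at once. One is a large conventional CD4 pool, around 6 million cells. Another is B cells, which let converted cells accumulate, and 10 million will do. The last is Foxp3+ cells that lack CD25 and so slip through depletion. About 1% of the CD4 cells is enough.

So first, stain your depleted mixture for CD4, CD25, Foxp3 and CD19, and multiply each fraction by the viable cell dose. Suppose you find 22% conventional CD4 cells and 45% B cells. Thirty million then delivers 6.6 million and 13.5 million, right where protection becomes likely.

Second, and this matters most, aim for 3 million CD4+CD25− cells. Divide 3 million by 0.22, and you get about 14 million total cells.

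Third, if you want more T cells, remove B cells or purify CD4 cells. Sorting out Foxp3+ cells with a reporter also works, but mice may die before your scan.

Fourth, pilot the new preparation beside your established one, with histology fixed around day 28, because protected mice may never reach a humane endpoint. These numbers come from limited evidence with spleen cells, and your tissue mixture, microbiota or depletion could shift them.

Fifth, measure Foxp3 among blood CD4 cells on days 14 and 28. By day 28, roughly 3–4% suggests disease and 8–9% suggests protection, though neither is a validated cutoff.

Finally, let the sections decide. A mouse can gain weight and have plentiful regulatory cells yet have severe colitis when few of those cells arose by conversion. Congenic markers let you track that.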